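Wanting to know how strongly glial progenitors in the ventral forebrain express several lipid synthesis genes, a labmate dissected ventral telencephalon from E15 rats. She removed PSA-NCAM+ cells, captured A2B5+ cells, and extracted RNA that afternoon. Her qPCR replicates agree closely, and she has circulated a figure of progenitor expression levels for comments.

This figure could credit progenitors with neuronal RNA. Telencephalic neurons can also be A2B5+/PSA-NCAM−, so repeating the selection would keep them. Dorsally they approach four fifths of the isolate, but she must measure the ventral fraction herself by βIII-tubulin staining.

If neurons are present, she should culture new isolates on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. About a week with two passages, discarding unattached cells, removes the poorly adhering, poorly surviving neurons. Once restaining is negative, she can repeat the qPCR and report culture-expanded values.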